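A rare mistake, given enough ordinary material to act on, becomes a crowd of discoveries. I've been reading about fluorescent spots that mark nerve terminals in young mouse brains. Most sit still during a short movie, but some wander, and matching daily images scores each wanderer as one terminal lost and another gained. Any mismatch becomes an event.

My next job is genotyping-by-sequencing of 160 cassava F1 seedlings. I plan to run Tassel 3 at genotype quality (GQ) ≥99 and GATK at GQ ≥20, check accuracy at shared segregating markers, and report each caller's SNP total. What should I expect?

My totals also accept any mismatch as a find, so errors on unchanging material will swell them. Monomorphic sites are my surviving terminals, and a false heterozygote is the wandering spot that makes one look new. My accuracy check never visits those sites.

So I expect similar accuracy, with Tassel misleadingly ahead on discovery. On limited evidence, it can give about thirty times more spurious SNPs at these cutoffs, probably because it ignores base qualities.

I'll instead sort every site by observed heterozygosity: below 0.2 is monomorphic, above 0.8 is AA×aa, and the middle splits into AA×Aa and Aa×Aa at minor allele frequency 0.37. Then I'll count Mendelian errors separately in each class, including every minor-allele call at a monomorphic site.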